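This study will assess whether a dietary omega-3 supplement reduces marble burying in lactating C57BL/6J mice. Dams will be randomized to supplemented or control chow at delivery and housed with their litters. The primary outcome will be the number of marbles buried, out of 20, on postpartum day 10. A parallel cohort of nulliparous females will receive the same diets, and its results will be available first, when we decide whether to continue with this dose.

The primary comparison will be burying during pup separation, with litters kept warm elsewhere for equal periods in both diet groups. Dams of this strain bury about one marble in 20 with pups present, in home or novel cages, leaving too little room to detect a reduction.

The nulliparous cohort will be analyzed separately. Repeated low-dose citalopram reduces burying in separated dams without a detectable effect in nulliparous females, perhaps through heightened sensitivity during lactation. Because a supplement could also act differently in the two groups, we will complete the dam experiment regardless of that cohort's result.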